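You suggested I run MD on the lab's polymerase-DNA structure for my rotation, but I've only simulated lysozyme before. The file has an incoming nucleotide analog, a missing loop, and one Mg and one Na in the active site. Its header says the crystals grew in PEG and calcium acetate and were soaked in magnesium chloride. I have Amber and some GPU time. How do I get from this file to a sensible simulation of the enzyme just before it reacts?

Build the complex with the natural dNTP and two Mg ions. The Na probably occupies the catalytic metal site and could be misassigned Mg, since they scatter almost identically. Ligand distances near 2.1 Å suggest Mg, while 2.4 Å suggests Na or leftover Ca, which can dominate this site even after the other has exchanged. If it bridges the catalytic aspartates, use Mg regardless, and let its ligands move in during minimization, since Mg binds closer.

- Convert the analog, adding the primer 3' OH if absent.
- Build the loop with Modeller and check protonation with PROPKA, keeping metal-binding carboxylates deprotonated.
- Use ff14SB, OL15, TIP3P, published dNTP parameters, Li/Merz Mg and 150 mM salt.
- Minimize, heat and release restraints over several nanoseconds, freeing the metals last.

Run three 200 ns replicates, checking that O3' stays about 3.5 Å from the alpha phosphorus. If it drifts, revisit protonation and Mg parameters.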